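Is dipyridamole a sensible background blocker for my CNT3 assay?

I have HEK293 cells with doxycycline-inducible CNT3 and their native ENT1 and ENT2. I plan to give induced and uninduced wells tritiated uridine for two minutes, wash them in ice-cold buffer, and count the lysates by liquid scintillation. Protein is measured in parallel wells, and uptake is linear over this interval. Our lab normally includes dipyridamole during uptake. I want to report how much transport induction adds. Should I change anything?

Best answer: Keep the dipyridamole and run the assay as planned.

There is a setting where this choice needs more thought. When unlabelled uridine is measured by LC-MS/MS, the cells' own uridine is counted along with what they took up. Blocking both ENT1 and ENT2 can then raise the control signal and shrink the induced/uninduced ratio, possibly because that uridine can no longer leave.

You are counting tritium. The cells' own uridine carries none, so it adds no counts however much of it they retain. Dipyridamole serves its usual purpose of reducing tracer entry through the equilibrative transporters.

Use the same inhibitor concentration and timing in both groups, and stop uptake with rapid cold washes. Subtract the counter background, convert counts to picomoles using the counting efficiency and specific activity, and divide by time and protein. The induced rate minus the uninduced rate is the transport added by induction. Since uptake is linear, you can divide that difference by the uridine concentration to report clearance.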